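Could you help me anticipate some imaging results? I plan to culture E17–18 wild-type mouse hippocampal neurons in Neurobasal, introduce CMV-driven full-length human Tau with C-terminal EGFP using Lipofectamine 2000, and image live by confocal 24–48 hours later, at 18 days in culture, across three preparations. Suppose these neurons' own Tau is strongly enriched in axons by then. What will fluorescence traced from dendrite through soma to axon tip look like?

The main question is whether Tau made from a CMV plasmid will be sorted like the neuron's own. Axonal enrichment depends on several processes with limited capacity, including transport into the axon, retention by axonal microtubules and the initial segment, and clearance from the soma and dendrites. It also develops as the neuron matures, with Tau supplied at its normal rate.

Your construct will deliver a large pulse of protein into an already mature cell. CMV expression after lipofection varies widely, but commonly reaches roughly several times the endogenous level or more. The new Tau is made mostly in the soma, and the excess can diffuse into dendrites and bind their abundant microtubules. Timing pushes the same way. Net axonal movement of Tau is slow, roughly a millimetre per day, so at 24–48 hours a long axon may still be filling while synthesis continues. Choosing cells bright enough to trace easily will favour the strongest expressers, and all three preparations will share that bias.

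The dimmest cells may show some axonal preference, but dendritic signal in this experiment would not mean that native Tau is missorted. To check, fix some cultures and compare transfected cells with untransfected neighbours stained for total Tau, using MAP2 and ankyrin-G to identify compartments. A soluble red protein would help correct for the greater volume of the soma and dendrites. For a more native distribution, use weak expression begun earlier, or tag the endogenous gene.

With the plan as written, expect fluorescence throughout most transfected neurons: clearly labelled dendrites, a bright soma with a darker nucleus, and an axon of comparable or lower intensity that may fade towards its tip. The trace is unlikely to reproduce the strong axonal enrichment of the endogenous protein.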